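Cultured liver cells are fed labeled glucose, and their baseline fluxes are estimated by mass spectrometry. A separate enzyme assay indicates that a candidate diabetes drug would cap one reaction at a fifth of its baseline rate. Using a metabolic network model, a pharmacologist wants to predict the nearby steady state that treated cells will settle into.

**1. Most people would first minimize summed absolute or squared flux changes. What goes wrong?**

The predicted drug response depends on each equation's arbitrary scale. Tripling its coefficients cuts its flux to a third, making it cheaper to alter.

**2. What should replace that objective?**

Split reversible reactions into one-way pairs. Total each internal metabolite's production as Σ(coefficient × producing flux). Minimize the summed absolute departures of these turnovers from baseline, under mass balance, bounds and the drug's cap.

**3. Why does this work?**

Triple the coefficient times a third of the flux gives unchanged production.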